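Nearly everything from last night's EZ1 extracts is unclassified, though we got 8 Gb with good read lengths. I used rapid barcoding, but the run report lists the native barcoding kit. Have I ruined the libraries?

No, your libraries are almost certainly fine. The software searched for native barcodes, whose flanking sequences differ from the rapid ones, so you just need to demultiplex again.

- If you saved POD5 files, rerun basecalling in MinKNOW or Dorado with the rapid kit named on your box (for example, `--kit-name SQK-RBK114.24`). Leave the requirement for barcodes at both ends off.
- If you only have FASTQ or BAM files, run `dorado demux` with that kit name on all the reads, including the unclassified ones. Earlier trimming may have removed some barcodes, so POD5 is safer.

Try one file first, and expect most reads to land in the barcodes you used. If they don't, check that the input is untrimmed and the kit version matches. There's no need to repeat the extractions.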